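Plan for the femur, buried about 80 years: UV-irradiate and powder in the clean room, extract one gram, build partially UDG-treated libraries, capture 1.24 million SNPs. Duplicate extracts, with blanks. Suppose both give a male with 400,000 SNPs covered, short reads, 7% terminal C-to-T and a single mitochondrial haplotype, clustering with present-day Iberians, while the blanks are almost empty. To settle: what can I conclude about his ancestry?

The main concern is modern human DNA from excavation or handling, especially since a handler could also have Iberian ancestry. Nearly empty blanks exclude substantial reagent contamination but cannot reveal DNA already on the bone, and duplicate extracts could share it. UV treatment reduces surface contamination without guaranteeing its removal.

The sequences themselves provide stronger evidence. To create the Iberian placement, a contaminant would have to supply a large share of the reads. A mixture on that scale should show a second mitochondrial haplotype, while near-total replacement by recent DNA should leave little terminal damage. Instead, there is one haplotype, the reads are short, and terminal C-to-T reaches 7%. Partial UDG treatment removes most internal damage while retaining a reduced terminal signal, so this is substantial damage for an 80-year burial and supports DNA from the bone itself. Mitochondrial and nuclear contamination can differ, but a few percent of undetected contamination would scarcely shift a broad ancestry assignment. X-chromosome contamination estimates, available because he is male, and repeating the placement with only damaged reads can check this using the existing data.

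Missing data could also distort his position in a principal component analysis. However, 400,000 SNPs are ample for regional placement when the sample is projected onto reference axes with a method that handles missing sites. Present-day populations are also suitable references for someone who died so recently.

The supported conclusion is that the femur belonged to a male whose genome-wide ancestry most closely resembles that of present-day Iberians among the populations compared, making predominantly Iberian ancestry the likeliest reading. Contamination is unlikely to explain it. The clustering does not establish his birthplace, nationality or identity, reliably specify a province, or exclude a minor contribution from elsewhere, and the mitochondrial haplotype describes only his direct maternal line.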